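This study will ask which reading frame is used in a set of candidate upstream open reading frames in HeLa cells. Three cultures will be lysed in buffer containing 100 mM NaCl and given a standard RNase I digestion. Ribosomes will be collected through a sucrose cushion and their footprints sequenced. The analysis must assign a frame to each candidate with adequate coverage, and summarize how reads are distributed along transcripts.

We considered whether the preparation would obscure frame or inflate untranslated-region counts. That concern belongs to mild micrococcal nuclease digestion at high salt, which prevents frame analysis and can place about a fifth of mRNA reads in 3′UTRs. Reports of that excess vary by laboratory, so users of such a recipe should check it locally. Our lysates receive standard RNase I digestion at lower salt, which is the appropriate preparation for reading frames in human cells.

The analysis will therefore follow normal practice. We will trim adapters, discard ribosomal RNA reads and align the remainder to annotated transcripts. For each footprint length, we will estimate the P-site offset from annotated start codons and retain lengths with clear three-nucleotide periodicity in known coding sequences. We will then count P-sites in each of the three frames for every candidate and assign a frame where the cultures agree on a dominant one. Regional read shares will be tabulated as routine quality control. All three cultures will be processed as planned, with no additional salt or dose series.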